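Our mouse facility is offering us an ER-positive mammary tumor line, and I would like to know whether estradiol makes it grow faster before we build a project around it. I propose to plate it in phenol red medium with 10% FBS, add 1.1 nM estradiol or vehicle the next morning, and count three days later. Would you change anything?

I would completely replace the medium and treatment every day. The human breast cancer lines T47D and MCF-7 release something into unchanged medium that raises baseline growth and blunts their estradiol response, and extra hormone does not restore it. A flat result therefore need not mean that serum estrogen is saturating. The benefit in mouse cells is not established, but trying it costs only two more changes. Give fresh medium with estradiol or vehicle on all three treatment days, then divide the estradiol count by that of identically changed vehicle wells.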